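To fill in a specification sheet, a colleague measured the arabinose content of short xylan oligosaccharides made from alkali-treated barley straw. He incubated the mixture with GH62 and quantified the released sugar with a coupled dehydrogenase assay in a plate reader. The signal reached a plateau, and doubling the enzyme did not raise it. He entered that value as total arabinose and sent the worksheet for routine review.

The plateau shows only that GH62 has run out of residues it can attack. A lone arabinose on one xylose may stay attached when the adjoining xylose holds arabinose or glucuronic acid. Extra enzyme or time need not free it, so his check cannot establish a total.

He should incubate matched portions with GH62, with GH51 and without enzyme, then subtract the blanks. GH51 can reach crowded residues, so a higher yield from it would suggest clusters that his figure omitted. He should also run defined substrates with isolated and adjacent side chains. These will confirm activity and show whether his preparations differ in this way, which matters because laboratories have not all seen the same behaviour.

Even the GH51 value may omit arabinose, for example if another sugar caps it. A total should be checked by acid hydrolysis and sugar analysis, and any claim about spacing needs tandem mass spectrometry or NMR. For now, the entry should read "arabinose released by GH62".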